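Skimming, I would have taken "decayed" to mean "inactive". But the nitric oxide donor S-nitrosocysteine, aged in light and air, can nearly abolish receptor responses in brain sections, probably through breakdown products. Losing the donor says nothing about what is left in the tube.

My other reading concerned the proton channel Hv1. Chelators added to mop up zinc make it open more readily in cultured cells, and albumin, a true activator, then adds nothing, probably because both favor one state. Each precaution has an effect that can bury the one being sought.

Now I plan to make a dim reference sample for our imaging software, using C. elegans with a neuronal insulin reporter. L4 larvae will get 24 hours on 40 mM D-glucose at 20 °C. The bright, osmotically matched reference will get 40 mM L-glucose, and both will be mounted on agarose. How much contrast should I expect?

L-glucose is my spent donor: I know what it can't do, which is feed metabolism, and have assumed that it does nothing else. Like the chelator, it could move my baseline toward the treatment. The analogy only raises the question, but this reporter is known to fall on both glucoses and not on sorbitol. I should expect D-glucose to give roughly half the untreated signal, and less contrast, perhaps little, against L-glucose. I might then blame the software, or osmolarity.

L-glucose therefore won't do as my only osmotic match. I'll add water and 40 mM sorbitol plates to the first batch, check sorbitol against water and both glucoses, and use it as the bright reference.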